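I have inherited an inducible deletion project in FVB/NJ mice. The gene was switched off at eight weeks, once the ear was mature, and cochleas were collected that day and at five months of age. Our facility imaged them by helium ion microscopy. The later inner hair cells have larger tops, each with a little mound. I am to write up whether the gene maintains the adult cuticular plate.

My two groups differ in age as well as gene activity. Starting with mature ears does not solve that, because normal FVB/NJ plates can broaden and gain a knob by roughly four months while hearing stays good. Helium ions give a surface view, just as scanning EM does, so sharper pictures will not tell me what lies under a mound.

Above all, I need five-month littermates that retain the gene and received the same induction treatment. I will image the same cochlear region at the same tilt, log area and mounds separately, and define abnormality against them. The normal change has been described in just one colony, so I need to see it in ours.

I will also reserve cochleas from both groups for radial sections and transmission EM. If a mound covers continuous, evenly dense matrix like that in controls, I have no grounds to call it degeneration. If plates are fragmented or pushed to the cell margin only after deletion, I can argue for a maintenance role.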